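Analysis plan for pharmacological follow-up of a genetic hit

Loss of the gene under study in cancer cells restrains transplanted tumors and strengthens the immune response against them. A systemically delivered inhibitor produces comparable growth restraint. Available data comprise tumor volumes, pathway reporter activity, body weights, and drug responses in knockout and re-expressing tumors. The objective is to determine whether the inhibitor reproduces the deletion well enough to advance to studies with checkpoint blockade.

Rationale. The existing data address pathway activity and target dependence, but leave the immune mechanism open. Unlike the deletion, the inhibitor reaches leukocytes and their precursors. It may therefore slow growth without adaptive immunity and lower infiltration where deletion raises it. Neither stable weight nor unchanged growth of treated knockout tumors excludes this. Support for such reversal is narrow, and results differ among laboratories, so it will be tested directly.

Prior expectation. The compound's other activities will be listed before any direction is predicted. If it can damage dividing cells, as topoisomerase inhibitors can, a fall in leukocytes will be considered plausible. All tests will be two-sided.

First primary endpoint. Inhibitor will be compared with vehicle, and knockout with wild type, in immunocompetent and Rag2-deficient hosts. Each of the four comparisons will yield this ratio:

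R = mean tumor volume with intervention / mean control volume

For each intervention, log volume will be modeled on intervention, host and their interaction. The interaction tests whether the benefit differs by host. An R approaching 1 in deficient hosts will indicate a requirement for adaptive immunity. A similarly low R in both hosts will indicate no such requirement, while leaving innate contributions possible.

Second primary endpoint. CD45+ cells and their subsets will be counted per milligram of tumor around treatment day five, to limit confounding by tumor size. Later samples will show whether the change persists.

Conditional analysis. Any decline will prompt counts in blood, spleen and treated knockout tumors. Losses at those sites will be read as evidence of action beyond the target in cancer cells, whether on other molecules or on the same target in the host.

Decision rule. The inhibitor will advance only if it matches the deletion in both immune dependence and direction of infiltration. If either differs, mechanistic conclusions will rely on the genetic data, and another compound will be evaluated before combination studies.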